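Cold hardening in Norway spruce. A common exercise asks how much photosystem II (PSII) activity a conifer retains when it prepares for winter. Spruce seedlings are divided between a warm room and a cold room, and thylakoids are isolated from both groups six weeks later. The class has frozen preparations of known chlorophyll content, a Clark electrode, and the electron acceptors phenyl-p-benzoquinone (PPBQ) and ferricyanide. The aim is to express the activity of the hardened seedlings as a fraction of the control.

An electrode trace arises from oxygen production minus oxygen consumption. Illuminated conifer thylakoids can do both, even with acceptors present, and dark baselines miss the light-driven uptake. In pine, cold acclimation strengthens this uptake, so air-saturated assays exaggerate PSII loss. The remedy is to withhold oxygen.

Fill the calibrated chamber with buffer containing 250 µM PPBQ and 500 µM ferricyanide, close it, and bubble nitrogen until the signal reads zero. Add thylakoids in darkness. Because they carry oxygen in, continue bubbling until zero returns, about 10 seconds later. Stop the gas, seal without bubbles, and promptly illuminate for 60 seconds. Treat both groups identically.

Fit an early linear stretch, before evolved oxygen restores uptake. The net rate in µmol O₂/mg chlorophyll/h is the drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg).

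Spruce shows uptake, but support for purging comes from limited work in Scots pine. Run matched aliquots in air, where lower or reversed traces indicate interference. If spruce thylakoids stick to the electrode membrane, membrane-inlet mass spectrometry may be necessary.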